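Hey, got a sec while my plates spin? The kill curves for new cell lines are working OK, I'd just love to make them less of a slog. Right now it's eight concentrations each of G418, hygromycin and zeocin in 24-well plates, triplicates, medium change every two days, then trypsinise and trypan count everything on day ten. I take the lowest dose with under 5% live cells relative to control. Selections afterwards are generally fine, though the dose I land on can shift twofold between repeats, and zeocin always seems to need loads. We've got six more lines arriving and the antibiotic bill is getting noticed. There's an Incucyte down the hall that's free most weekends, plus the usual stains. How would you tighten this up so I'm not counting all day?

Switch to 96-well plates with a resazurin readout, which cuts drug use about fivefold and eliminates counting.

- Seed a fixed number, around 1,000 to 3,000 cells in 100 µL, and dose next day. Varying density could explain your twofold shifts, though that's only one step in a doubling series.
- Keep triplicates, but refresh every three to four days and test only the drugs each line needs.
- On day ten, read after two to four hours with resazurin, against cell-free blanks. Overgrown controls distort percentages, so pick the lowest dose at background and confirm by microscope.
- Zeocin works poorly on dense cells, and dying ones linger enlarged, so seed sparsely and check for regrowth after a drug-free week.

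Without a fluorescence reader, use crystal violet. Weekend Incucyte scans are optional, as confluence also counts those lingering cells.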